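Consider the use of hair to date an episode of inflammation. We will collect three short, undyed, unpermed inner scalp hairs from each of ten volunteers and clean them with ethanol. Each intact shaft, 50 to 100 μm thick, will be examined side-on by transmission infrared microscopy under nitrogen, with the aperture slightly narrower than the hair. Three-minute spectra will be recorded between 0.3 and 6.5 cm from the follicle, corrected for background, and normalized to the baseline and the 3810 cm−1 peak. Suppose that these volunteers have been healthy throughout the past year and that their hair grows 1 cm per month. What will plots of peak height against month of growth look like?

Let's convert distance to time first: we are sampling hair formed roughly nine days to six and a half months ago. Each position is compared with others on the same shaft, so we ask what differs besides the donor's health.

Older segments have had more washing and sunlight, which remove lipid and oxidize cystine. To produce a strong slope, that damage would have to reach much of the shaft, because transmission mostly samples cortex. In a few centimetres of sheltered, untreated hair, we expect only slight drift.

Then we have thickness. Keratin has no strong band at 3810 cm−1, so we shouldn't trust that normalization to cancel path length. Fortunately, a scalp hair is fairly uniform over this distance. Its oval section and patchy medulla should mainly add scatter, while diameter differences between hairs add offsets.

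We also need to ask which peaks can respond. Through 50 to 100 µm of keratin, amide I, amide II and the main NH/OH band absorb nearly all the light. Their heights will sit near a ceiling set by stray light, so their flatness tells us little about composition. Weaker bands remain usable.

We should therefore see roughly horizontal plots, with point-to-point noise, offsets between hairs and people, and no shared spike or step at any month. A slight lipid decline or rise near 1040 cm−1 in the oldest segments would be ordinary weathering. For a healthy baseline against which to date inflammation, we should use the unsaturated bands.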